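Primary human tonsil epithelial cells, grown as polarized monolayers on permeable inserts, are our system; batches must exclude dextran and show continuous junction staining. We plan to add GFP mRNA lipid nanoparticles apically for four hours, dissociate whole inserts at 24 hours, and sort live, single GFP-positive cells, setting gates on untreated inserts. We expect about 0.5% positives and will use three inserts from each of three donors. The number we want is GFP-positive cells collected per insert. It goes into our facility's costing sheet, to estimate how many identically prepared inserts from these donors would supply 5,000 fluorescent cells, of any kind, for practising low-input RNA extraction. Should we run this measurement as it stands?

The number needed is GFP-positive cells collected per insert, and its only use is to work out how many similar inserts would supply 5,000 cells for extraction practice. I need to see whether anything would make that division misleading.

My first thought is that rare positives in a tight epithelium may be unrepresentative. Apical particles could preferentially reach cells at the insert edge, at small defects or in the act of extruding, and dextran exclusion would not rule out a few such sites. Primary cultures might also contain some other cell type that takes up particles readily. That would matter for a claim about delivery to intact epithelium. Here any fluorescent cell counts, and whole inserts prepared identically should include the same sources of positives, so the estimate stands.

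Next is background, since 0.5% is low and primary cells can autofluoresce. Gates set on untreated inserts, with live and singlet selection, address most of that. Treatment might shift autofluorescence slightly, but a few such cells in the gate would still supply RNA for practice and should recur in the later sorts.

Are there enough events? I don't know the insert size, but if one yields 50,000 to 500,000 cells, 0.5% means 250 to 2,500 positives before sorting losses. Even 100 collected cells would carry only about 10% counting error, which is adequate for costing. A lower rate than expected would simply mean budgeting more inserts.

Tight monolayers can dissociate poorly, and cells will be lost as clumps, dead cells and sorter aborts. Those losses would distort an estimate of transfection efficiency, but they are already included in a count of sorted cells. Likewise, it doesn't matter whether 24 hours is peak expression, because the later harvests will use the same timing.

Donors may differ considerably. Three inserts from each of three donors will give a rough view of variation within and between them, and the forecast is for these same donors, so I am not extrapolating to new tissue.

The measurement is a direct rehearsal of the process being costed. I would run it as it stands.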